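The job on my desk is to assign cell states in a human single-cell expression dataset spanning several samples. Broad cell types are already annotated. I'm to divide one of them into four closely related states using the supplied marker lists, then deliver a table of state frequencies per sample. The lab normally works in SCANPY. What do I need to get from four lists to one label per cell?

Picking the largest score only makes sense if the four scores are comparable. SCANPY's control subtraction doesn't guarantee that. It works well for distinct cell types, but with states this close, one signature could win throughout and leave me with a single swollen category.

Adjusted Neighborhood Scoring (ANS) is the better default, since it usually labels related states more accurately. Each marker gets 100 controls matched to its average expression, and the score is the mean marker-minus-control difference. Markers among the 50 most expressed genes get dropped, so I'll look at whether the remaining lists are still specific.

Could I just center the ordinary scores? Nothing yet assures me that this works as well, so I won't rely on it.

I also want one scoring run across all samples, so the controls stay the same throughout. If I can identify any groups independently, I'll check that each has its own signature on top. I'll pool the normalized cells, run ANS, take each cell's highest score, and build the frequency table from those labels.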